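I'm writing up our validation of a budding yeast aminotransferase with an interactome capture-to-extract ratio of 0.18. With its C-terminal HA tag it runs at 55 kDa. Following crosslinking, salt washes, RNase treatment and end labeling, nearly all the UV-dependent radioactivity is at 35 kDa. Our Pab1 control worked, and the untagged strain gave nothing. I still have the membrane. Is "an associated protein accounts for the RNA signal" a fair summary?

That sentence is premature, because a small amount of your own enzyme could be running at 35 kDa and carrying the label. I would proceed in this order.

First, develop an HA blot of the stored membrane until minor bands show, and superimpose the autoradiograph. Look for a 35 kDa match that the untagged strain lacks. If there is none, a partner stays possible.

Second, score any match apart from the 55 kDa band, using net radioactivity over that species' HA signal from an unsaturated image.

Third, and most important for something this small, find out when it formed. Seeing it in the no-UV sample won't settle that, since both samples were lysed. Compare promptly processed and incubated extracts, with and without protease inhibitors, and try an N-terminal tag. Growth on standing or suppression by inhibitors points to cleavage after lysis, while loss on retagging suggests a missing end.

Write "a subpopulation binds RNA" only if lysate cleavage is excluded. Either way, full-length enzyme may bind RNA that the kinase labels poorly.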